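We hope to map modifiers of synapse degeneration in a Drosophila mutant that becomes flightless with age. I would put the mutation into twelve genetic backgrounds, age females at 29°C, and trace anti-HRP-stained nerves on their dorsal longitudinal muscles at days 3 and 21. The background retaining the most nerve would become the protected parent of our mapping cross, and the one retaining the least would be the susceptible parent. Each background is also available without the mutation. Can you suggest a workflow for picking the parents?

Establish what counts as protection before ranking anything. In several flight-impaired mutant lines, aging females maintain or extend these nerves while a falling fraction of their boutons (terminal swellings) carries synaptic markers. Anti-HRP shows membrane even where those markers are undetectable. If that applies to your mutation, the protected parent could be badly affected, and you could end up mapping nerve growth. The direction in your stocks has to be measured, since some flies, including the wild-derived line DGRP 91, do lose length.

1. Pair every mutant stock with its own mutation-free background. Oregon-R, for example, gains length unaided. Age at least four females per group to days 3 and 21 at 29°C.
2. Measure flight, but do not substitute it for staining, because marker loss can occur without a detectable flight defect.
3. Incubate with anti-HRP and anti-Synapsin (3C11, 1:25) for 48 hours at 4°C.
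4. Collect 30 confocal slices at 1.0 µm spacing from the surface of anterior fiber D, using 63×, 2.5× zoom and unchanging settings.
5. Have a blinded scorer trace nerves and outline boutons in the anti-HRP channel before viewing Synapsin.
6. Compute each fly's 100 × positive boutons / all boutons. Start by trying a cutoff set from young controls.
7. For both this percentage and length, subtract the background's change with age from the mutant stock's change.

Where both fall beyond controls, length is usable for that stock. Where Synapsin falls beyond controls but length holds or rises, rank by markers and add anti-dPak (1:2,000) for the postsynaptic side. A change in length alone calls for continued tracing and a dPak check. Matching changes in controls point toward aging, background or staining. Flight failure with neither change calls for dPak, muscle examination and physiology.

Choose as your protected parent the stock that best retains markers and flight, and cross it to the one with the greatest decline beyond its control.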